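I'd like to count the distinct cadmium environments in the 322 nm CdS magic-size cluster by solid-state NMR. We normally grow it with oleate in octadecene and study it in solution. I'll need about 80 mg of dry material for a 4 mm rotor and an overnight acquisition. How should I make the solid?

You will be isolating a fragile species and then counting whatever is there. Isolation can produce related species, which inflate such counts. Mass spectrometrists meet this when a surfactant with one sugar also gives a two-sugar signal, probably assembled inside the instrument.

Your extra species would be ordinary quantum dots, whose cadmium sites you might assign to the cluster. Oleate-capped clusters can partly turn into dots during purification. Nobody knows why, and it doesn't happen in every lab.

Prepare your cadmium precursor with phenylacetic acid instead, adjusting the recipe for its solubility. Try an aprotic antisolvent, since alcohols can favor the 311 nm isomer, and wash as little as removes free ligand. Check on an aliquot that the peak stays put through washing and drying, with nothing new at longer wavelengths.

Even dry, your isomer can switch to 311 nm at 15 °C, so don't rely on the fridge. Dry quickly, measure promptly, control the temperature throughout, and take another absorption spectrum when you empty the rotor.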